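Dear Mira,

Seeing drug-treated tumour spheroids lose total LysoTracker Deep Red fluorescence, you might decide that they are less stressed, since such dyes are known as stress markers. But this one labels the living outer layers, and treated spheroids have less living tissue. A number read as a quality can depend on sheer quantity.

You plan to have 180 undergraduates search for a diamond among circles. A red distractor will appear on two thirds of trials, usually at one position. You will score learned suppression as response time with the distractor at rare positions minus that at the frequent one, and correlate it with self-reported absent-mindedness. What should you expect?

Your score is a saving, and savings grow with the cost available to be saved. Just as more tissue gives more fluorescence, stronger capture by the distractor leaves more to suppress. If absent-minded students are captured more, expect a push toward a positive correlation, making them seem better learners.

Because suppression partly measures capture, you need the distractor-absent trials. Calculate capture as rare-position minus absent response time, using different rare-position trials for the two scores, and report the correlation before and after partialling it out. This task has a separate weakness too: a few extreme people can supply most of its apparent reliability. Plot odd-trial against even-trial scores, flag bivariate outliers by a preset rule, and repeat both reliability and correlation without them. Credit learning only if the association survives both checks.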